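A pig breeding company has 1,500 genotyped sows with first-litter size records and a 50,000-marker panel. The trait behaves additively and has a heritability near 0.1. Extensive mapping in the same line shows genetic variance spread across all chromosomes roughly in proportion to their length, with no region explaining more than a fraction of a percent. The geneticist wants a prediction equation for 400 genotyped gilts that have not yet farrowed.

A breeding value is a sum over loci, each contributing variance 2p(1−p)a², where p is allele frequency and a is its effect. With only about 50 loci, a handful carry much of the total. A random forest can concentrate on these and beat GBLUP, especially with few records and low heritability. Here, however, no region stands out, so trees have nothing to concentrate on. GBLUP is the right choice, and it follows from treating all markers alike.

1. Code genotypes as 0, 1 or 2 and subtract 2p from each marker column. Call this matrix Z, and include both sows and gilts.

2. Write breeding values as g = Zu. Because variance is spread thinly across the genome, give the marker effects u independent normal distributions with mean zero and a common variance σu².

3. It follows that Var(g) = ZZ′σu². Define k = 2Σp(1−p), G = ZZ′/k and σg² = kσu², so that Var(g) = Gσg².

4. Model the sows' records as y = Xb + g + e, where b contains fixed effects such as herd and season. With independent residuals, the records have covariance V = Gssσg² + Iσe², where Gss is the sow block of G.

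5. Estimate both variances by REML, then calculate b̂ = (X′V⁻¹X)⁻¹X′V⁻¹y.

6. The candidates' breeding values have covariance Gcsσg² with the records, where Gcs links gilts to sows. Their best linear prediction is therefore ĝ = Gcs(Gss + λI)⁻¹(y − Xb̂), with λ = σe²/σg². At a heritability of 0.1, λ is about 9.

7. Check the equation by withholding the youngest sows and regressing their adjusted records on their predictions. Expect a slope near one, allowing for considerable sampling noise.

Finally, refit with all 1,500 sows and rank the gilts by ĝ. Accuracy will be limited by the few noisy records, but a forest would be expected to do worse.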